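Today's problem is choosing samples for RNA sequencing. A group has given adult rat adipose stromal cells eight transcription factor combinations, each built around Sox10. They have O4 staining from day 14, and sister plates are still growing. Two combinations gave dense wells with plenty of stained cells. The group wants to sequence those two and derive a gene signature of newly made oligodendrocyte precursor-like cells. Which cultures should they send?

Notice that every combination contains Sox10. In these cells, Sox10 by itself turns on O4 and drives proliferation without completing conversion. Sequence those crowded wells, and your signature may describe flat, partly changed cells. Day 14 is also too soon, because the first converted cells emerge at three to four weeks.

So choose again. Keep the transgenes on, include vector-only and Sox10-only wells, and fix sister plates at about four and six weeks. Stain nuclei and myelin-associated glycoprotein, or MAG. You learned MAG as a late marker, but here it comes early, and the starting cells lack it. They already have O1, CNPase and some MBP and MOG, so those won't help you.

Set your threshold on the vector-only wells. Across whole wells, count MAG-positive cells with small bodies and branched processes, divide by intact nuclei, and multiply by 100. Sequence the combinations that best exceed Sox10 alone, remembering that early cultures are mixtures. This guidance rests on one laboratory's work, so check it against your own controls.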